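A specimen's own optical signal is easily credited to a target that shares its wavelength. Chloroplasts, for example, can display a natural green rim that makes a fluorescently tagged protein seem to occupy their envelope. Sharper images don't help. Untagged cells expose the background, and fluorescence lifetime identifies the emitter.

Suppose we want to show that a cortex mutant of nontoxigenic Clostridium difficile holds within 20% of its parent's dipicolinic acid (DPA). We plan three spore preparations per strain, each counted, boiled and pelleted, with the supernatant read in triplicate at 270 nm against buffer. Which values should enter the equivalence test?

The test would inherit a measurement that several substances can produce. Statistics describe scatter, and cannot say which substance responded. Other absorbers in our supernatant act like the natural rim, supplying signal where the target may be absent. We could confidently declare a depleted mutant equivalent.

Spores with negligible DPA can have high A270 even without boiling, so the boiled readings alone are unsuitable.

1. Split each preparation equally. Boil half for an hour and keep half at 37°C.
2. Pellet, and report both A270 values and their difference.
3. Identify DPA in both supernatants by terbium fluorescence (270 nm excitation, 545 nm emission), with standards and a spike-recovery check.
4. Test the terbium-derived difference per spore, entering one value for each preparation.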